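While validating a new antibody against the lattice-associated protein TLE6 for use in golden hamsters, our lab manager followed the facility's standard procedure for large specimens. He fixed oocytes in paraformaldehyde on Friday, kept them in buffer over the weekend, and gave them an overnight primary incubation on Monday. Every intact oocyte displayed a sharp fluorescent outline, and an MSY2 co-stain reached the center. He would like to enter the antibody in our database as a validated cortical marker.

The entry should wait until he has stained freshly fixed cells. In mouse whole mounts, the lattice proteins PADI6 and MATER can form a misleading outline when paraformaldehyde fixation is followed by lengthy incubation or mere storage in buffer. His schedule included both. Movement of incompletely fixed protein is the likely but unproven explanation. MSY2 is far less affected, so it cannot vouch for TLE6.

Support for this effect is narrow, and laboratories report mixed outcomes. He should establish whether it applies to this target and species as follows.

1. Collect fresh oocytes and fix them for 30 minutes in 4% paraformaldehyde. Wash, then permeabilize with 0.5% Triton X-100 for another 30 minutes.
2. Perform three washes of five minutes in PBS plus 1% BSA and 0.5% normal serum.
3. Put half the cells straight into primary antibody for one hour at room temperature. Avoiding delay here matters most.
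4. Wash them, incubate in secondary for one hour at room temperature, wash once more, and mount. Any necessary overnight stop belongs after the primary, in buffer at 4 °C.
5. Leave the other half in buffer overnight, then stain them in exactly the same way.
6. Acquire unsaturated equatorial images and draw intensity profiles across each cell. Divide the cortical mean by the interior mean, with the nucleus excluded. Even staining gives about one, and a ratio that climbs with waiting signals an artifact.
7. Stain paraffin or frozen sections, where antibody meets the interior directly, before accepting any cortical enrichment.

One hour is a starting condition, and hamster oocytes may need more. If a long primary proves essential, he can try fixing in 10% neutral buffered formalin, although rescue in mice is partial and better for PADI6 than MATER. The description "cortical marker" is justified only if prompt whole mounts and sections both support it.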